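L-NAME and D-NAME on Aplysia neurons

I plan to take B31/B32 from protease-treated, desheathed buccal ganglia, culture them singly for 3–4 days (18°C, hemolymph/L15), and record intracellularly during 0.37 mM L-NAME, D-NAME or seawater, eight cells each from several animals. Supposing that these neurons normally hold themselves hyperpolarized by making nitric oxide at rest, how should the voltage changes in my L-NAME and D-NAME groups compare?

The obvious expectation is that L-NAME will depolarize the cells and D-NAME will not. L-NAME inhibits nitric oxide synthase, so it should remove the ongoing hyperpolarizing signal. D-NAME has the same charge and general chemistry but is far less active against the enzyme.

What could undo this is the isolation itself. If the resting NO came from neighbouring neurons, a cultured B31/B32 would have nothing to lose and neither compound would work. Your supposition, however, is that these cells make their own NO. They would therefore have to lose either its synthesis or their response to it in culture. Aplysia neurons generally retain their characteristic membrane properties and transmitter chemistry over a few days in hemolymph/L15, and that interval also allows recovery from protease treatment. Nothing in your preparation gives a particular reason to expect such a loss. The dose is a reasonable one for inhibiting the enzyme, and any nonspecific effect of adding 0.37 mM of an amino acid ester should be largely shared by the two enantiomers.

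The straightforward expectation holds. L-NAME should produce a gradual, sustained depolarization over minutes as it enters the cell, is converted to the more potent nitroarginine, and lowers NO production. The D-NAME cells should stay near their starting voltage, much like those given seawater, so the change from baseline should be clearly more positive in the L-NAME group.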